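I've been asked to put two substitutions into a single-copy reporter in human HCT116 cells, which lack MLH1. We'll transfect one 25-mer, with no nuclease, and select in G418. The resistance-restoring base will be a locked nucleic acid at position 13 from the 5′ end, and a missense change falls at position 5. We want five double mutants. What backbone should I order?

Mismatch repair is the obvious worry, but without MLH1 these cells can't use it to reject the edits.

What bothers me is that I select for one part of a molecule and need another. If the two can be separated on the way in, survivors need only have kept the selected part.

In repair-deficient mouse stem cells, the first six to eight nucleotides of such an oligo are usually lost, probably to an endonuclease. I suspect the same here, which would leave most resistant colonies without the missense change.

I'll order three phosphorothioate linkages immediately 3′ of that change, at 5–6, 6–7 and 7–8, keeping position 5 as ordinary DNA and the other linkages as phosphodiesters. In mouse cells this lifts retention from about a tenth to about nine tenths, whereas protecting the terminus does nothing for it. For our human line, I'll pilot protected and plain oligos together and compare colonies per cell multiplied by the fraction carrying both changes.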